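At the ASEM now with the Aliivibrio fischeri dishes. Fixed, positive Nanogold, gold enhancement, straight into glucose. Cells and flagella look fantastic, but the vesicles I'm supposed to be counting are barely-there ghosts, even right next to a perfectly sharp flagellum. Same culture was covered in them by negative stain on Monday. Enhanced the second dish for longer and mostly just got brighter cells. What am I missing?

Most likely you're missing a heavy-metal stain for the membrane. Positive Nanogold shows cells and filaments well but can leave vesicles faint, probably because they bind very little. Enhancement only grows gold that's already there, hence the brighter cells. The sharp flagellum argues against focus trouble.

Counterstain one existing dish by the modified NCMIR method. Osmium binds lipid, thiocarbohydrazide anchors more osmium, and uranium and lead add contrast. Work in the hood at room temperature, washing thoroughly with water after each stain:

- Rinse out the glucose with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4.
- Apply 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer for 20 minutes. Osmium suits gold enhancement, although it can etch silver.
- Apply filtered 1% thiocarbohydrazide for 20 minutes, then 2% aqueous osmium tetroxide for 30.
- Leave in 2% aqueous uranyl acetate overnight at 4 °C.
- Apply 0.4% lead citrate for 2 minutes, and reimage fresh fields in glucose.

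A same-day shortcut, which may not give enough contrast, is 1% osmium for 30 minutes, 1% tannic acid for 10, then 1 to 2% uranyl acetate for 20. Without uranyl, try 2% phosphotungstic acid.

Before unloading, compare vesicles lying on the film with those up on cells. If only the latter are ghosts, depth is the problem, so count in a fixed zone of film around each cell. Try a slower scan at 20 kV too, which can help thin objects touching the film.

If staining makes them crisp but scarce, they probably washed off, so settle the next sample on poly-L-lysine and rinse gently. Include a medium-only dish, since precipitate can mimic vesicles. I wouldn't count today's ghosts, and negative stain remains your fallback.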